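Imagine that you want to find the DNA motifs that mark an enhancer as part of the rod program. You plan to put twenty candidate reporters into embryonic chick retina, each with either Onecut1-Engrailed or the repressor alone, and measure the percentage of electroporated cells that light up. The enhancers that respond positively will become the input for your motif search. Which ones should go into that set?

Your motifs will only mean as much as your input set does. This fusion gives several enhancers a roughly two- to fourfold lift in chick retina, even the bipolar-cell Chx10 enhancer. Admit every significant increase, and you may be searching sequences that have no rod program in common. An empty reporter won't alert you, since it stays dark. So test two or three enhancers from different unrelated cell types alongside your twenty, under both effectors. For each, divide the mean percentage with fusion by the mean with repressor alone. Then keep out of your rod-specific set any candidate whose rise those outsiders match.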